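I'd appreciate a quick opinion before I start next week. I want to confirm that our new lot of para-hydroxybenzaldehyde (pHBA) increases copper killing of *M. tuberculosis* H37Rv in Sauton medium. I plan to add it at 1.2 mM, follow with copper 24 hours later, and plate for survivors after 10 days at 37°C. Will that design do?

Yes, it will. Pretreatment becomes a concern with methylglyoxal, which sensitizes when added with copper but in practice protects when given early. A single schedule is also risky with an untried aldehyde, strain or medium. Your only aldehyde is pHBA, and a 24-hour lead increases copper killing in exactly your strain and medium, so you have no need for a simultaneous arm.

Include several copper concentrations and time-matched untreated, copper-only and pHBA-only controls, and look for fewer survivors than with copper alone. Go ahead with the pretreatment as written.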